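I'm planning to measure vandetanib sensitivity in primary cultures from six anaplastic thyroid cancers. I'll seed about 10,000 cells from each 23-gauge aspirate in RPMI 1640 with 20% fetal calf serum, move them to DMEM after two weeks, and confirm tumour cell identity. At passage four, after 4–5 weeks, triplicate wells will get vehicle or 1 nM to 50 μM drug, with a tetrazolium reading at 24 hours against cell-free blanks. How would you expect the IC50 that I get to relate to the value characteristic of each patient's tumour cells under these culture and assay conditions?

The first thing I notice is the four to five weeks of expansion from a small aspirate, because that gives some cells a chance to outgrow others. For this to shift the IC50 much, either fibroblasts would have to take over or the culture would have to favour a tumour subpopulation with a very different vandetanib response.

Fibroblasts seem unlikely to mislead you here. Anaplastic carcinoma cells generally grow vigorously, and you are confirming tumour identity. As for subpopulations, 10,000 cells is a reasonable founding sample even if only a fraction attach, and reaching a million or so takes roughly seven to ten doublings. Some drift is possible, but no drug is present to select for resistance. All six cultures also get the same change of medium, and adaptation to that medium is part of the conditions you are asking about.

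So I'd expect each IC50 to be a fair estimate of the value characteristic of that patient's tumour cells in this assay, with no particular bias upward or downward. The vehicle wells set the uninhibited signal, and the blanks remove the reagent background. As a rough guide, repeat determinations should agree within about twofold, so I wouldn't rank patients on smaller differences. With a 24-hour exposure, the values will probably be in the micromolar range. Fit each curve against log concentration, and report any culture that never reaches half inhibition as greater than 50 μM.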